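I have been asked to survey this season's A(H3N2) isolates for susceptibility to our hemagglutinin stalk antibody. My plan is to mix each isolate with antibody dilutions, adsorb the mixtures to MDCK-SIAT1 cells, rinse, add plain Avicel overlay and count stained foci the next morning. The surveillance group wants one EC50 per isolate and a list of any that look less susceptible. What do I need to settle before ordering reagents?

The plain overlay has to change. At least one stalk antibody gets most of its potency in this assay from being present after adsorption. With some A(H3N2) viruses on these cells, washing it away raises the EC50 roughly 3- to 17-fold over continuous exposure. If ours behaves that way, I could flag an isolate as poorly susceptible because of my rinse.

I'll preincubate for 1 h at room temperature, aiming for 30 to 60 foci per well, and adsorb for 1 h at 37°C. Each well then gets 0.5% Avicel in EMEM containing its matching antibody concentration. After 16 to 20 h at 37°C, I'll wash, fix, stain for nucleoprotein and count clusters of five or more infected cells.

Those EC50s will combine blocked infection with blocked spread, so I won't describe them as neutralization of the inoculum. Skipping preincubation is tempting, but that shortcut is established only for some A(H1N1)pdm09 viruses. I'll order enough antibody for both the mixtures and the overlays, and run every isolate with continuous exposure.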